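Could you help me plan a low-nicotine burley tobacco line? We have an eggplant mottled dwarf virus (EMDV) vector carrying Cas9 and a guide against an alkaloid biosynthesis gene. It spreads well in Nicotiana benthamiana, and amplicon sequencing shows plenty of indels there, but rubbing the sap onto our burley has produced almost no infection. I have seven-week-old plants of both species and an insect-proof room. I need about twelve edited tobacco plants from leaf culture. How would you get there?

Graft an N. benthamiana shoot onto a tobacco rootstock that retains leaves and buds. Let it heal for seven days, then rub infected sap onto the scion. Putting tobacco on top sounds sensible because growing shoots import phloem sap, but rootstocks give roughly triple the editing, probably through more extensive infection. The evidence is limited, so sequence young, symptomatic rootstock leaves before culturing them. Expect the edited share of regenerants to be about half the leaf indel frequency, apparently because infected cells regenerate poorly. If leaves read 50%, raise 48 shoots plus a margin.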